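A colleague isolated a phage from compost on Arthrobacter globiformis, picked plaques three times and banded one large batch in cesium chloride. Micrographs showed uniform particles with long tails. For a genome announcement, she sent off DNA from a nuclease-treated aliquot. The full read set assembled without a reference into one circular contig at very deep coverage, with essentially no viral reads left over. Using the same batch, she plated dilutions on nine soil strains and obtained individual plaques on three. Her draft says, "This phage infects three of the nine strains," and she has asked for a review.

A host range measurement describes everything in the tube that was plated. It belongs to one phage when the tube contains one phage, so that is the first thing to review.

Her plaque picks, gradient and micrographs would not settle the matter alone. Picking assumes that phages separate independently, banding sorts by density, and microscopy shows only size and shape. Two phages with different genomes can look alike, pass through all of these steps and turn up together in single plaques. Their combined hosts could then be credited to one virus. How often this happens is unknown, but it is the reason to attribute an unsequenced stock's host range to the stock.

Her genome announcement has already supplied the necessary evidence. The DNA came from nuclease-treated particles, so it represents packaged genomes. All the reads went into a de novo assembly, so an unfamiliar phage was not filtered out for failing to match a reference. One deeply covered genome explained essentially all viral reads, leaving no sign of a minor member. Most importantly, she sequenced the very batch that she plated. That batch is one phage within the detection limit.

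The remaining question is the ordinary one of whether the phage multiplies on each strain. A concentrated spot can clear a lawn without producing progeny, but she obtained individual plaques from dilutions, which demonstrates productive infection.

The sentence can stand as written. She should list all nine strains, give the titer on each susceptible one, and divide it by the titer on the isolation host to report efficiency of plating. Her methods should state the coverage and say that sequencing and plating used the same batch. There is no reason to design primers to distinguish genomes, screen more plaques or run quantitative PCR. She can go ahead and submit.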